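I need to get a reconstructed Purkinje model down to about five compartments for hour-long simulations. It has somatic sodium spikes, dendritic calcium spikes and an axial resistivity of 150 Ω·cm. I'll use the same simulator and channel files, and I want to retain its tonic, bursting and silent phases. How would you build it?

People often fear altering channel kinetics during a rebuild, but reusing your files and simulator takes care of that. The harder thing to carry over is the spacing of your two spike generators. Cable partly insulates such generators from each other, and when a tree is condensed into a stub, activity that needed the insulation can be lost.

For a Purkinje cell, expect the tonic phase to go, probably because the soma recruits calcium spikes that potassium current would otherwise postpone. You'd simulate an hour of bursts and pauses. Pyramidal models can instead lose bursting when shortened, so check every phase.

Since collapse removes length, and extra dendritic load won't make up for it, devote one compartment to distance. Leave the soma alone and merge the branches into three successive cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. Between soma and chain, place a coupler with the dendrites' active and passive properties. Give it and its neighbour smooth-dendrite capacitance, and the outer two spiny-dendrite capacitance. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by the ratio of original to reduced dendritic area.

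Try a coupler 400 µm long and 3 µm in diameter, but tune it at your 150 Ω·cm, updating that ratio. Extend it if the cell bursts straight away. If it never bursts, explore both shorter and longer values, until all three phases agree with the reconstruction.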